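On a cushion of 40% iodixanol, a dense liquid, centrifuged stallion sperm gather in a band. It looks like a purified population, but dead and DNA-damaged cells float there with the good ones, because all are lighter than the cushion.

Milk analysts meet a related difficulty. After treatment with the enzyme transglutaminase, whey protein peaks on a chromatogram can grow even as unmodified protein is lost, probably because cross-linked material emerges underneath them. Each method sorts by one property and makes a mixture seem pure.

Exercise

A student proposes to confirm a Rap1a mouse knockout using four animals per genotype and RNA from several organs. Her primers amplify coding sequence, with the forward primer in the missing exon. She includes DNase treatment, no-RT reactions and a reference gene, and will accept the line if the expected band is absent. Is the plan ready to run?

Solution

Her test sorts only by length, so equally long products will be scored as one. The band corresponds to the crowded cushion and, like the whey peak, can outlast its supposed contents. Its other occupants come from two known Rap1a retrocopies, spliced mRNAs reinserted at other loci. These keep the primer sites and are transcribed, so DNase and no-RT controls cannot exclude them. She risks rejecting a genuine knockout.

The plan needs a new acceptance rule. An extra density layer separates the sperm, but a better size separation cannot resolve equal lengths. She should first retrieve the intronless copies by a genome search, then select an enzyme that cuts only the parent's product. With pure parental product digesting fully, she should require fragments in wild types and none in knockouts, and sequence several clones of the surviving band to establish its origin.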